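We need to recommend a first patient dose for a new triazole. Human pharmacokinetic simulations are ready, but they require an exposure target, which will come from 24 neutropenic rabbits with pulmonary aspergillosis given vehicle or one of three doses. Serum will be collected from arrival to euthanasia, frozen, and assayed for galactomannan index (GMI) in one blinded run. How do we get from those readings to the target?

Start with what produces a reading. Approximately, GMI(t) = S[B + F(t)], where F is antigen from infection, B is the rabbit's background, and S is the saturating assay response. Treatment lowers only F.

When B is small, GMI follows the infection. Some uninfected rabbits, however, have persistently large B, so they read high even if cured. These apparent failures tend to inflate the target, and hence the patient dose. Subtraction cannot reliably recover F, because S flattens at high values.

It follows that B must be known while rabbits can still be replaced, so the first samples cannot wait for the final run.

1. Assay during acclimatization, before catheter surgery. Prespecify a cutoff, starting from 0.5 and checking it against uninfected animals.
2. Rebleed positives and replace persistent ones.
3. Retest within a day before inoculation, and read the results before randomizing.

If a fraction p fail, expect to screen 24/(1 − p). Prevalence is poorly established, so estimate it from your first batch.

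Then batch the later sera, model each rabbit's exposure and response, and fit a sigmoid curve. Take as the target the exposure matching a licensed drug's effect at human exposures.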